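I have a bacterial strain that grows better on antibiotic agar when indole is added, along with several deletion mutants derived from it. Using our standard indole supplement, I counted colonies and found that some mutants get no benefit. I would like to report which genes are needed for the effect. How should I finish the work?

Vary the indole before calling any gene needed, because a mutant may be protected at a lower or higher concentration than its parent. First match antibiotic inhibition across strains. Then test 0, 0.1, 0.25, 0.5 and 1 mM indole, separately enclosed, with and without antibiotic, and compare surviving fractions. Extend negatives to 0.05 mM and, where tolerated, 2 mM. Support for such shifts is qualitative and narrow, so measure each strain. Any reproducible protection excludes strict dependence. Reserve "required within the tested range" for genes whose mutants never respond until complemented.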